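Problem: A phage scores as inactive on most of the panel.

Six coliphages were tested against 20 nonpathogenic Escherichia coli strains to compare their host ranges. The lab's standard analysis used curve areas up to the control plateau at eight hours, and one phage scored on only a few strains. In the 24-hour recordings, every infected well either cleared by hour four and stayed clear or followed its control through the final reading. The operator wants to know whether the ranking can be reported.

Diagnosis: A falsely narrow host range can arise when a phage lyses cultures after the controls have stopped growing, as certain jumbo phages do. An analysis that ends at the plateau never sees that decline. The sign is an infected trace that follows its control at first and then drops away, and the remedy is to compare areas across 0–24 hours while listing speed separately.

These recordings show no such pattern. All the clearing happened well inside the scored interval, and the negative wells stayed with their controls for the whole day. Extending the integration would alter the numerical scores of the hits but identify the same susceptible strains.

Action: Keep the standard analysis and report the ranking, stating the interval used. Describe the low-scoring phage as having a narrow range on this panel under these liquid conditions. Carry out the normal confirmation by plating dilutions, preferably from purified stocks. Include some negative pairs, because broth assays sometimes overlook siphoviruses and phages that form turbid plaques.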